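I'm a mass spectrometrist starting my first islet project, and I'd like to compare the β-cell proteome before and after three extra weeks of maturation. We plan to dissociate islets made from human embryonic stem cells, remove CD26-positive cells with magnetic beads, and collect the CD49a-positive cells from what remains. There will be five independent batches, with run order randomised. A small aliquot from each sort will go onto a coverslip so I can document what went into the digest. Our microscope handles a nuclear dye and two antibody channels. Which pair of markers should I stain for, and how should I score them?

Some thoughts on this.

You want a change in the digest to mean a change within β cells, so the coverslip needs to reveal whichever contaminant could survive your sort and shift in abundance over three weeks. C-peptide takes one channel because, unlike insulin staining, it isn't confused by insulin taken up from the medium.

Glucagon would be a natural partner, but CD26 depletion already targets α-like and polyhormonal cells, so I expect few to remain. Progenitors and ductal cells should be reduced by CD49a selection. What about the other endocrine cells? It is easy to assume that δ cells and enterochromaffin-like cells simply flow through, but a marker that enriches β cells need not be exclusive to them, and nothing in your sort specifically removes either type.

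Reasoning takes me only that far, and the rest comes from limited experimental evidence on these preparations. After CD26 depletion and CD49a capture, δ cells can come along with the β cells and be the largest impurity, at perhaps one cell in six. Whether they carry CD49a themselves is unconfirmed, and findings vary between labs, so check it in your own sorts.

I would therefore stain for C-peptide and somatostatin, with your nuclear dye. Plate sparsely so that touching cells do not appear to contain both hormones. Score about 500 cells per sort as C-peptide only (presumptive β), somatostatin only (δ), both (polyhormonal) or neither (other, including any enterochromaffin-like cells). Divide each count by all nuclei, and quote only the first class as β purity.

Then compare the δ fraction between the two ages within each batch. If it shifts over the three weeks, δ-cell proteins could look like β-cell maturation in all five batches, whatever the run order. Where carryover is substantial, describe the digest as β-enriched with δ cells, and co-stain any important hit with each hormone before assigning it to β cells.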